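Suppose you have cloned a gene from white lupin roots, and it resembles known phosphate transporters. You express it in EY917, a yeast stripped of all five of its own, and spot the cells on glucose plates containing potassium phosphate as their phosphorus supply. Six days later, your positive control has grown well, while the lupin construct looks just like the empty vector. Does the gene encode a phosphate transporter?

You cannot tell yet. You asked one protein to deliver all the phosphorus a dividing cell needs, and a weak transporter may fall short.

So give the cells some help. Pregrow them with 1 mM glycerol-3-phosphate, an organic source they can still use. Wash them, starve them of phosphorus for four hours, and spot dilutions on 0, 0.1, 1 and 10 mM phosphate. Pour every concentration twice, once with 1 mM glycerol-3-phosphate and once without. At 28°C, read the supplemented set around day three and follow the other to day six.

Now the empty vector grows on the supplement too, and your question is whether the lupin construct outgrows it on the same plate. If it does, look at zero phosphate. The same advantage there would not establish transport, but an advantage that requires phosphate suggests weak activity.

This approach rests on only a few proteins, so confirm with liquid growth and phosphorus content, and prove transport with radiolabeled phosphate. Above all, run both sets before you write "inactive" in your notebook.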